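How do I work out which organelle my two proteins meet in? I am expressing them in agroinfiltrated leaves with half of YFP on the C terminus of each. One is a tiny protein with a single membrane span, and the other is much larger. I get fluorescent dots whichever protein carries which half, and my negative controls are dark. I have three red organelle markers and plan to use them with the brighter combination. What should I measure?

Take both combinations through all three markers. Reciprocal bimolecular fluorescence complementation (BiFC) pairings can both fluoresce yet label different organelles. The fragments, about 18 kDa for nYFP and 9 kDa for cYFP, can each cover a targeting signal, so neither brightness nor a smaller tag identifies the trustworthy pairing.

1. Prepare six mixes, crossing two pairings with three markers. Include negative and single-fluorophore controls, and view the pairings side by side. This comparison matters most.

2. Begin at OD600 0.1 per strain, about 0.3 in total, and image live after three days. Then titrate, because higher expression can add compartments or cause aggregates. Suitable densities vary by construct.

3. Score the pairings separately in three experiments. Calculate Pearson and thresholded Manders coefficients in about ten regions, with Costes randomization for significance. Use time-lapse imaging to distinguish co-movement from brief contact. In line profiles, YFP extending past an internal marker suggests the outer membrane.

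4. Move the tag to the other terminus, especially on the tiny protein. Look for basic residues beside its membrane span, since they may direct targeting. Add endoplasmic reticulum and Golgi markers for unassigned signal.

5. Image each protein alone with a full-length fluorescent tag. A location seen only with the partner suggests recruitment, although BiFC is effectively irreversible and can trap complexes.

6. Report every configuration if they disagree. Mutate or delete the suspected signal while tagging the opposite end. Losing the same compartment supports masking by the tag. Seek confirmation by immunolocalizing untagged protein, and never exclude an organelle from one configuration.

The evidence for this problem is narrow and its frequency is unknown, so use the comparison to check your own pair. It matters less if you only need to detect binding, or already know the fusions localize and function normally.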